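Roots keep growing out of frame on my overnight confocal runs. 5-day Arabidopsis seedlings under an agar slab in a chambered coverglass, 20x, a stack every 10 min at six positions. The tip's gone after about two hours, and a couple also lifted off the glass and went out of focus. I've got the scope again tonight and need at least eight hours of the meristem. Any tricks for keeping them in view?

Your roots are probably just growing normally. At five days they can advance 100 to 300 µm an hour, so eight hours means up to 2.5 mm, and a 20x field is only about 600 µm wide. You need to move the stage with them or image the path ahead.

For tonight, I'd tile. Mount the roots parallel, let them settle on the stage for 30 to 60 minutes, and measure how far each tip moves in 20 minutes. Put the meristem in the first tile and add enough tiles ahead to cover the predicted distance plus a third, usually five or six at 10% overlap. Six roots then leaves you about 15 seconds per stack, so time a full cycle. Minimum zoom, 512 pixels, bidirectional scanning and 2 to 3 µm steps will help. If it won't fit, drop to four roots.

Automatic tracking is better if it's already installed, since it follows curving roots too. TipTracker was written for this, but I wouldn't set it up for the first time tonight. If you don't need subcellular detail, 10x with two or three tiles is an easy fallback.

The lifting most likely comes from excess liquid floating the slab, or from tips growing into soft agar. Use a fresh, flat slab of 1.5% agar in your usual medium, 3 to 5 mm thick, extending well beyond the tips. Wick off free liquid and leave the cotyledons uncovered. Add damp tissue and close the lid, because a drying slab curls. Use hardware autofocus if available, and allow an extra 20 to 30 µm on the agar side of the stack, since it holds the glass in focus and won't follow the root.

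Watch the first three or four time points and adjust any tile rows the tips are veering away from. Afterwards, stitch and register on the tip with Fiji's Correct 3D Drift.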